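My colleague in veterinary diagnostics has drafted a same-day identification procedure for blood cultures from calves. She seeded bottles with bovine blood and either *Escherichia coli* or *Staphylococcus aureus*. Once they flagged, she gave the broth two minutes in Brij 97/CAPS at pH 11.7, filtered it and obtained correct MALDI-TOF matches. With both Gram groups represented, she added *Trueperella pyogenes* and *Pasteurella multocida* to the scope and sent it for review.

Her work supports only the two species she tried. One organism cannot represent a Gram group, because wall type is an unreliable guide to surviving this buffer intact. Thick-walled *Cutibacterium acnes* can fail completely, and *Neisseria meningitidis* frequently fails, reportedly because they lyse and escape the filter. Those observations are sparse and not consistent across laboratories, so she must find out how her own targets behave.

She should seed each added species into bottles with bovine blood, run *E. coli* alongside, and identify both the filtered material and colonies from untreated broth. Correct colony matches will rule out a library problem.

For any repeated direct failure, she should treat equal portions of a blood-free suspension with buffer or saline, filter them and compare spectra. Relative recovery is the retained cell count after buffer divided by that after saline. She should count under the microscope, since dead but intact cells still identify.

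If buffer alone causes failure, stronger extraction will not rescue it. That species needs colony identification until a gentler preparation is validated.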